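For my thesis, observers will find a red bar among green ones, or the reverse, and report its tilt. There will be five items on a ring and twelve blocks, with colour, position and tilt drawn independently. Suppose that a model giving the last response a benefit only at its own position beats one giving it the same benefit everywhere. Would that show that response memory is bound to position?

You would be choosing between two extremes, using only the most recent event. Such a contest has a winner even if the truth lies between the candidates, and it is silent on whether earlier events obey the same rule.

Both your models see only lag one, where response priming can indeed look completely local. Yet responses two or more trials old can help at other positions. Support for this is slim and its mechanism is open, but your local model could win while memory is much less tightly bound than you'd claim.

Give the comparison more history and a middle option. Before exclusions, code R_k as +0.5 for a response match k trials back and −0.5 otherwise, out to eight. Use H = Σ R_k × λ^(k−1) × g(d_k) as a simple predictor, where λ is retention and d_k is the distance between targets. Fit g = 1 everywhere, g = 1 only at zero distance, and g = exp(−d/σ). Compare AIC, then overlay predicted and observed benefits by lag, since even the winner may misplace when transfer occurs.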